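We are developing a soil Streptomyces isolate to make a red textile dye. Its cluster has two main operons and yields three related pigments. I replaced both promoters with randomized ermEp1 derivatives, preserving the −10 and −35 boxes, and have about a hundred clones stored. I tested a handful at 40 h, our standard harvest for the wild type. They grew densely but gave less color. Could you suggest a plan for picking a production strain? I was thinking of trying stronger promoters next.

A ranking at 40 h could discard your best strain, because it confuses late production with low production. Nominally constitutive promoters can start production later than native ones and sustain it for days longer. Timing, strength and balance between operons each need measuring.

1. Rescreen the library at about 90 h, after checking that the isolate tolerates the dye levels you want. Be prepared for many nonproducers and only a few good clones.

2. Put most of your effort into time courses. Grow the wild type and the best clones in triplicate. Sample every 12 h for at least 96 h, with extra points between 12 and 30 h, and continue until production plateaus. Measure dry biomass and each pigment, since later production may change the mixture and therefore the shade. Report onset as the interval between the last negative and first positive samples. Compare strains at their own best harvest times, watching for late losses.

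3. Fuse each native and selected synthetic promoter to a reporter in this isolate, and grow the fusions in your production medium. At the same sampling times, calculate specific activity as (sample activity − promoterless activity) / dry biomass. This separates when a promoter works from how strongly it works. Confirm expression of both operons by measuring RNA.

4. Build each single replacement as a control for your best pairs, and select on the dye you need. Making both promoters very strong can enrich a minor pigment while lowering the total. One strong promoter with one near native strength may do better.

In similar systems, a delay of roughly half a day is a reasonable expectation, but the evidence is thin and may not transfer to your isolate. Late transcription is a likely but unproven cause, and screening may itself favor late clones. Your early product and reporter samples will show what happens here.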